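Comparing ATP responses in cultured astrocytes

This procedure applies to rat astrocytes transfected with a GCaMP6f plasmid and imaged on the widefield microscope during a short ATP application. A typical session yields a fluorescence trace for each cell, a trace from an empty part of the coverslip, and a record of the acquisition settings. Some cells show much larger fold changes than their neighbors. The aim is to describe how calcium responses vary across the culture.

1. Use recordings with identical illumination, exposure and gain, and subtract the empty-region trace. Keep each cell's resting value, F0, because normalized traces hide the brightness information you will need.

2. Plot peak F/F0 against F0 before interpreting any amplitude. This is the most important step. Background subtraction leaves the cell's autofluorescence, A, alongside its resting indicator signal, G. For a true fold change R, the expected reading is 1 + (R − 1) × G/(G + A). Thus a ninefold change reads as threefold if the indicator provides a quarter of the baseline.

3. Measure time to peak, half-width, noise and bleaching, since these help separate the causes. Faint, noisy, bleaching cells with normal timing probably express little indicator. Bright cells with small ratios may have raised resting calcium. Different amplitudes at equal brightness, or changed timing, justify physiological follow-up.

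4. Image an untransfected coverslip at the same settings to estimate A. Ratios become independent of expression only well above this level. Ionomycin calibration does not avoid the problem, because A also biases F0/Fmax.

5. Immunostain for GFP and an astrocyte marker. Live brightness depends on calcium as well as indicator abundance, so expression and identity need their own check.

6. Sort cells by baseline brightness, and tabulate counts, amplitudes and kinetics for each group. Label them as having high or low basal GCaMP fluorescence. Do not pool amplitudes, because the mean would shift with the share of dim cells, and do not take their smaller ratios as smaller calcium signals.

7. Inspect labeling in several independent preparations before starting a new series, because the share of dim cells may vary.

This precaution comes from limited observations in mouse chromaffin cells, and autofluorescence remains an untested explanation. Steps 2, 4 and 5 will help show whether it applies to our astrocytes.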